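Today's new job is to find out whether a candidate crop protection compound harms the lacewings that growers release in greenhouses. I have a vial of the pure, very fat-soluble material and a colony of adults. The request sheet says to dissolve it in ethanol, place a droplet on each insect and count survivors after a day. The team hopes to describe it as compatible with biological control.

Survival could be falsely reassuring here. In solvent alone, a lipophilic compound may be dissolved yet poorly delivered, hiding toxicity that a surfactant would expose. I will therefore prepare every dose and the vehicle control in ethanol with 0.01% Tween-80, bringing 0.5 mL of 1% stock to 50 mL. This practice comes from psyllids and may not transfer, so I will confirm that the vehicle kills under 10% of lacewings and include matching ethanol-only doses and controls. If toxicity appears only with Tween-80, I cannot call the compound harmless.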